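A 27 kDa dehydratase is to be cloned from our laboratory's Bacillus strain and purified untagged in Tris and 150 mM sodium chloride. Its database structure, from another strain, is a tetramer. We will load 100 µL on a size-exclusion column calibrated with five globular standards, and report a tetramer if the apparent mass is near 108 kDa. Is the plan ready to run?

The plan identifies an object by how it travels, with the answer already in mind. Whenever two properties affect travel, a difference in one can offset a difference in the other, and unlike objects arrive together. On pulsed-field gels, for instance, a circular plasmid opened by a nuclease can land on a linear plasmid's band, so that two are counted as one.

Here the offsetting properties are mass and compactness. A tightly packed or partly dissociating hexamer can read about a third low, which would put this enzyme's 162 kDa hexamer at 108 kDa. We would lose two subunits and regard the database as confirmation.

The plan therefore supports only an apparent mass. Matching both an integer and a crystal structure does not establish stoichiometry, particularly across strains, where one cysteine can alter the assembly. Align the actual clone with the crystallised sequence, and run SDS-PAGE with and without reductant. If linked dimers appear, compare native masses with and without DTT. Use native mass spectrometry at, say, 0.5, 5 and 40 µM in volatile buffer, supported by multi-angle light scattering at comparable concentrations. Report each species with its concentration, buffer, redox state and sequence variant.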